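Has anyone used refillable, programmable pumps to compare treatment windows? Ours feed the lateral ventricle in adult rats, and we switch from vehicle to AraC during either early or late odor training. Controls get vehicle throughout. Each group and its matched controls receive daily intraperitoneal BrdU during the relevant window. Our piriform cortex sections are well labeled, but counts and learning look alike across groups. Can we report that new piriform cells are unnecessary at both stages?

**Best answer:** You cannot, because nothing yet shows that you removed those cells. Your BrdU arrived through the blood, whereas your AraC had to spread from the ventricle. Drug delivered that way appears to act mostly on nearby progenitors, and piriform cortex lies far to the side. Programming the pump changes the timing but leaves the route the same.

Keep the BrdU injections, and count a periventricular region in the brains you already have. For each region and window, work out the fractional reduction, 1 − (mean AraC count ÷ mean vehicle count).

A reduction beside the ventricle with none in piriform cortex means that the pump delivered active drug but probably missed the relevant progenitors. Consider infusing locally, and validate that route with the same counts. If neither region shows a reduction, inspect the catheter, program and dose. Interpret learning only once you can demonstrate suppression in piriform cortex itself.

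The evidence on reach is only qualitative and may not transfer exactly to your setup, which makes your own regional comparison essential.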